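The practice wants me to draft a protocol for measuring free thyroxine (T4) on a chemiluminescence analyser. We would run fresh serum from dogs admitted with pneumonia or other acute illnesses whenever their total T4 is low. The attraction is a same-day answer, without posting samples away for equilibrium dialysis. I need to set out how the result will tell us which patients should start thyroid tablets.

I should require a repeat test after recovery before a low result leads to a diagnosis. Speed is no advantage if it puts a dog on tablets for life by mistake.

My starting point is that even dialysis can give low free T4 in acutely ill inpatients whose total T4 is low and whose thyroids are fine. The proportion reading normal is said to run from about four in ten to nearly ten in ten, according to the laboratory.

I cannot assume our analyser does better. On long-frozen serum, chemiluminescence gives lows about as often as dialysis in one laboratory at any rate, though not always in the same dogs. In other hands it reportedly gives considerably more. Neither tells me what our fresh samples will do, so the protocol needs its own check.

1. I will ask the laboratory supporting the analyser for fresh-serum figures from sick dogs with low total T4 that were subsequently cleared of hypothyroidism. A percentage for sick dogs generally would be padded by the easy cases with normal totals.
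2. We will book every patient with a low total for reassessment two to four weeks after going home, whatever its free T4. I am choosing that window for practicality. Any dog still unwell will need longer.
3. If the laboratory has no figures, I will collect about 20 dogs cleared at follow-up and work out what share had normal free T4 on admission. Until then, I will give colleagues the full dialysis range and explain that our assay could do worse.
4. Should almost all be normal, we will keep same-day testing to help rule out false alarms. Should many be low, we will discount inpatient lows and postpone testing where feasible.

Either way, a low inpatient reading needs confirming. My draft will have it trigger a recall, with the prescribing decision made at that visit.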